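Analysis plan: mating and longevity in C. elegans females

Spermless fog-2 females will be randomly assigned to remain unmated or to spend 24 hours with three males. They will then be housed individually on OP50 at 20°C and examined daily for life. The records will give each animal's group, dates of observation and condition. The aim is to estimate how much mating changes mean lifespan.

The usual approach borrows a loss allowance of about a tenth from self-fertile hermaphrodite assays, which could leave this study with half the deaths it needs. Over half of unmated females can be lost to vulval rupture. Brief mating nearly removes that risk, but supplies enough sperm for reproduction to continue as egg laying deteriorates, so about half of mated females can be lost to internal hatching. Desiccation on the plate wall should be minor.

1. The target number of age-related deaths per group will be 16 × (standard deviation / difference)², giving 80% power at two-sided 5% significance. A five-day standard deviation and a 2.5-day difference require 64.

2. This target will be divided by an expected retention of 0.40–0.45 in both groups, the largest adjustment in the plan. We will provisionally enroll 160 per group, or about 195 if resources permit the cautious value of 0.33.

3. Failed matings, recognized by absent progeny, will have their own allowance. The mated group's size will be divided by the expected success rate. Assuming 0.7, about 230 females will be placed with males.

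4. Rupture will be defined as intestine extruding through the vulva, and internal hatching as larvae inside the mother. Every loss will receive a day and a cause.

5. A pilot will be followed until every animal has died, so that late ruptures are counted, and its rates will replace our assumptions. Those assumptions rest on limited evidence, other laboratories report mixed results, and temperature, diet and handling may matter.

6. Exclusions will be tabulated by cause and group, because equal totals may conceal the removal of two differently selected halves.

7. Lifespan among retained animals will be reported as conditional on escaping rupture and hatching. Since censoring may also be biased, the comparison will be repeated with both events counted as deaths, and both estimates will be presented.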